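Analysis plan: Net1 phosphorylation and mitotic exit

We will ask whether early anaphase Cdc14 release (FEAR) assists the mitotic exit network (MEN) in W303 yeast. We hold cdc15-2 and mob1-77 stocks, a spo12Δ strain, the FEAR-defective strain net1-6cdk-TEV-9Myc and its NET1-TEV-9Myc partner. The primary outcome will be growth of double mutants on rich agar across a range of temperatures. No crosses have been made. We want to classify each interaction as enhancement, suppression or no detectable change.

The primary analysis will use a rebuilt, untagged net1-6cdk. Crossing the existing stock could give the opposite classification, since the tagged allele reportedly worsens MEN mutants that the untagged allele suppresses. NET1-TEV-9Myc cannot control for a tag effect that appears only on the mutant protein.

1. We will amplify the substituted region from the stock, excluding the tag.
2. We will insert a counterselectable cassette at NET1 in a wild-type diploid, replace it scarlessly with that fragment, and recover haploids.
3. We will sequence the whole gene, because recombination may transfer only some sites. Accepted clones must have all six substitutions and the native stop.
4. We will confirm the FEAR defect by checking that Cdc14 remains nucleolar as spindles begin to elongate.
5. We will cross to each MEN mutant, germinate at 23°C and genotype by PCR or sequencing. Single mutants must remain temperature-sensitive, particularly because W303 can carry a dominant suppressor of mob1-77.
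6. We will spot tenfold dilutions of several independent double mutants beside single-mutant siblings, below and above each growth limit. Consistently poorer growth than the MEN single mutant will count as enhancement, and better growth as suppression. Crosses with spo12Δ will serve only as enhancement controls, since Spo12 may act outside FEAR.
7. Because colony growth does not measure exit timing, we will also follow synchronized cells at 25°C. For net1-6cdk alone, we expect Cdc14 release roughly 10 to 12 minutes late, with essentially normal spindle breakdown, resequestration and cell separation.

Support for the tag effect is limited to this allele, is partly unpublished and lacks a reported tagged wild-type comparison. If we disagree with earlier work, we will test NET1 and net1-6cdk side by side, each with and without the tag. We will not treat suppression as proof that FEAR inhibits the MEN, because the substitutions may have other effects.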